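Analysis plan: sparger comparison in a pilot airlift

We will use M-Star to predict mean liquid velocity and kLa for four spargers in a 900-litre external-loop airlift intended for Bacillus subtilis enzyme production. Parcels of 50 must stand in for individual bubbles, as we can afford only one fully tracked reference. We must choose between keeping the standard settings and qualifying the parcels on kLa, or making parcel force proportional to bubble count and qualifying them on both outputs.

We will take the second option. Under standard settings, force rises only as the square root of the number of bubbles in a parcel. Mean velocity would be roughly halved, yet kLa would sit just a few percent above the reference, so the first option would approve a model with much weaker circulation.

The third-law coupling exponent will be set to 1 in place of 0.5. For one sparger, we will run the parcel model and the reference with identical grid, gas rate and averaging window. Differences in time-averaged velocity and in kLa will be reported separately, and agreement in one will not excuse disagreement in the other.

We expect nearly identical velocities and a kLa deficit of a few percent. Parcels will not be enlarged to save time, because that deficit passes a tenth at around 300 bubbles. Agreement with the reference does not establish realism, which we will judge from vessel measurements where available.

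Once both outputs pass, all four spargers will be run with parcels of 50 and an exponent of 1.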